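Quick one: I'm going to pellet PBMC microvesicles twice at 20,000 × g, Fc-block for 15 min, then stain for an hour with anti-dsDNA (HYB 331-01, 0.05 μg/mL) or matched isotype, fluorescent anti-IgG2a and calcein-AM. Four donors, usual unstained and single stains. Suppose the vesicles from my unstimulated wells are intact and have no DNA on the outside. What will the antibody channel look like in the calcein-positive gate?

Calcein-AM crosses membranes and becomes fluorescent and trapped once esterases cleave it, so your gate selects closed vesicles. An IgG cannot cross those membranes, which means any DNA inside is out of reach. The secondary will only give a signal above background where the IgG2a primary has found something to hold on the outside.

Could the anti-dsDNA hold on to something other than DNA? Some anti-DNA antibodies cross-react with anionic lipids or proteins, but 0.05 μg/mL is only about 0.3 nM. At that concentration, a weak interaction with a roughly micromolar dissociation constant would occupy well under 0.1% of its sites, and a vesicle has very little surface on which to accumulate a detectable number of antibodies. It would take a high-affinity cross-reaction with an abundant surface component, and nothing here gives a reason to expect one. Fc receptor binding is reduced by your block, and what remains, along with general IgG stickiness and secondary background, will appear in the matched isotype too.

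So the antibody channel should look negative. You should see a single low-fluorescence population that essentially overlays the isotype, with a similar median and no distinct bright subset. Both may sit slightly above the calcein-only tube because of the secondary. If you set the threshold at the isotype's 99th percentile, around 1% of events will fall above it with anti-dsDNA as well, and the isotype-subtracted values will scatter around zero across your four donors.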